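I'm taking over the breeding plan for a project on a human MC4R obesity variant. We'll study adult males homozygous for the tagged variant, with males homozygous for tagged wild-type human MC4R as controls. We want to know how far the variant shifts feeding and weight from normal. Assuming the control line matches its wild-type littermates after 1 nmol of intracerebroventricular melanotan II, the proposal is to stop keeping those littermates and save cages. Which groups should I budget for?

What stands out is that the control line would qualify on one strong dose of a synthetic agonist. Males with tagged wild-type human MC4R pass that test even though they become obese on regular chow. They also respond normally to about 200 pmol of α-MSH, but not to about 40 pmol, which works in littermates. If I call that line normal, I could understate how far the variant mice are from normal.

So before giving up any cages, I need to test the control line with a low dose of the mouse's own agonist.

I'll give control knock-ins and their littermates vehicle, 40 pmol and 200 pmol of α-MSH. That means 2 µL into the lateral ventricle, with peptide at 20 or 100 pmol/µL in artificial cerebrospinal fluid. Injections go in two hours ahead of the dark phase. I'll collect five-hour intake, scale it to each animal's intake in the matching period a day earlier, and judge the difference by the genotype-by-dose interaction.

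A weaker response at just the low dose will mean reduced sensitivity, while equal submaximal responses will mean normal sensitivity to α-MSH. I'll repeat with more peptide if the low dose fails in littermates, or with less if every response is maximal. If the knock-ins don't respond at all, I'll turn to a stronger agonist and examine surface expression. Calling any deficit a species effect would first take a comparison of the receptors in cells, as the tag or surface levels might contribute.

The two control groups answer different questions. The tagged wild-type human line tells me what the variant itself changes, and the littermates tell me what normal is. I'll budget for variant knock-ins, wild-type human knock-ins and wild-type littermates, and keep all three in every experiment while the control line's sensitivity is reduced or unverified.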